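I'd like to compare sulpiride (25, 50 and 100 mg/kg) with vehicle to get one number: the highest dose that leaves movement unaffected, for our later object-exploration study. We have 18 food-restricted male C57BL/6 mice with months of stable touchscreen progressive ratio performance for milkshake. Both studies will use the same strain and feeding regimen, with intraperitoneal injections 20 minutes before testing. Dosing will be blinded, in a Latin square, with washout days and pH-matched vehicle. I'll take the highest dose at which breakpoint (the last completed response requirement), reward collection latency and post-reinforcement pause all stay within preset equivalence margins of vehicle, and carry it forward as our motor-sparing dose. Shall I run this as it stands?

Your Latin square, washouts, blinding and matched vehicle deal with order, carryover and injection effects, and equivalence margins stop a noisy result from passing as no effect. Timing gives me some pause, because sulpiride enters the brain slowly and its effect may still be growing after 20 minutes. Using the same interval in both studies helps, provided the sessions also cover a similar period.

That leaves whether your three measures would move at the same dose as exploratory movement. Breakpoint and post-reinforcement pause depend heavily on willingness to work, which D2 blockade can reduce in a mouse that moves normally. You could therefore reject a usable dose. If that were the only possible error, your choice would simply be conservative.

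However, the error can also run the other way. Your mice are hungry, have practiced for months, and are responding to familiar cues for milkshake. Well-learned, strongly cued actions tend to depend less on dopamine than self-initiated movement does. Collection latency, your most direct motor measure, covers a trip of perhaps 20 centimeters lasting a second or two, with a certain reward at the end. Object exploration involves tens of meters of voluntary walking over several minutes, plus rearing, with no food on offer. A mouse could work and collect normally while walking substantially less in an arena. Matching strain and feeding does not close that gap, and tighter margins would only measure the touchscreen behavior more precisely.

Taking the highest passing dose makes this risk greater, since it puts you nearest the limit of what the trained task tolerates. Reduced movement could then masquerade as reduced interest in objects.

I would therefore not run it as it stands for this purpose. Test the same doses and vehicle in an open field resembling your exploration arena, and choose the dose by preset equivalence margins on distance, speed and rearing, accepting that none may pass. Match the later study's full post-injection window, and match its arena familiarity, using separate dose groups if the arena will be novel.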